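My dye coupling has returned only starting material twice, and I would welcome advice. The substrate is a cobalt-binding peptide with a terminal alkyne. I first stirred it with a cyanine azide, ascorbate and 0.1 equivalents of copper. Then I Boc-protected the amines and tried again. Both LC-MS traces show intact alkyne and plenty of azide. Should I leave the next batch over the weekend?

Add a copper ligand before you add time. Your peptide is probably capturing the catalyst through groups that Boc leaves uncovered, so protection alone cannot guarantee coupling. Start afresh under argon with premixed copper(I) iodide and 2,2′-bipyridine, trying 0.2 equivalents of each plus 0.4 of sodium ascorbate. Look for the summed mass at two hours, and heat to 60°C if little has formed. This remedy has slim support and outcomes vary among groups, so verify it against a small parallel reaction lacking bipyridine.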